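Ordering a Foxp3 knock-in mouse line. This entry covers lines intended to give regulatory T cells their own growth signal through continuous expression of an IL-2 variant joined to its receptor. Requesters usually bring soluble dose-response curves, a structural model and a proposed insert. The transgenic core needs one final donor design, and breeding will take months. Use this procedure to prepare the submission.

1. Screen inserts in cultured Tregs first, including selective ligands that look too weak in solution. Tethering can reverse their order, so choosing by EC50 risks a line whose fusion barely signals.

2. Test every ligand with several gap-spanning linkers of different composition, because the best linker varies by ligand.

3. Assay phospho-STAT5 without cytokine at 15–18 hours after transduction and around day three. Starved and fed controls set the scale, and untransduced neighbors reveal leakage.

4. Select on reporter enrichment, calculated as the positive fraction on withdrawal day five divided by day one. Require supporting Bcl-2 and dye dilution, since momentary signaling does not ensure survival.

5. Before strengthening a failed ligand, check transgene RNA, Socs2, Cish, and surface versus total protein. These help distinguish feedback from an upstream block.

6. Submit the measured winner, as evidence is too sparse to assume weaker always wins. First confirm function, native cytokine responses and lineage restriction in cultured knock-in cells, because expression in autoreactive conventional T cells can worsen damage.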